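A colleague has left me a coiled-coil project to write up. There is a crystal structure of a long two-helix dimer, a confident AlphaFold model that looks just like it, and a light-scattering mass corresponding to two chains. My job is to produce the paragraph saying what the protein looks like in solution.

I have counted chains, but nobody has measured their shape. Two hairpins would weigh the same, and with packings so close in energy, software and crystal could err together.

So I need size-exclusion-coupled X-ray scattering (SEC-SAXS). I will take length from where the distance distribution ends, and cross-sectional radius from the slope of ln[qI(q)] versus q², which equals −Rc²/2 for qRc below 1.3. Roughly 1.5 Å per residue and an 8–9 Å radius would support extended helices. Half that length with 10–14 Å would point me towards a folded-back, four-helix dimer.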